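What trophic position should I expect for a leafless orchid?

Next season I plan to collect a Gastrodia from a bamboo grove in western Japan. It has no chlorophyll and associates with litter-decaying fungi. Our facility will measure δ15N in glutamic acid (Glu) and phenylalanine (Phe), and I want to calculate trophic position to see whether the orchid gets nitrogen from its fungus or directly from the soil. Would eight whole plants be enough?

Best answer: Your collection includes no neighbouring autotrophs, and you need them more than extra orchids. Fully fungus-fed plants typically exceed those neighbours by around 10‰ in both Glu and Phe. Trophic position subtracts Phe from Glu, so the excess cancels and your orchid will probably score 1 or less, like a producer.

Collect several autotrophs within a 2 × 2 m plot around each orchid, and replicate the plots. Analyse fungus-free stalks, since colonised roots may mask the Phe enrichment. For each amino acid separately, calculate ε = δ15N(orchid) − mean δ15N(plot autotrophs). Two ε values clearly beyond the reference scatter are consistent with fungal nitrogen.

Why Phe is so high is unsettled. In Gastrodia pubilabiata it lies far above that of the fungus, while Glu hardly shifts. One untested idea is that deamination enriches the remaining fungal Phe while nitrogen recycling restrains Glu. The plant might instead rebuild amino acids from any 15N-rich supply, even ammonium. Your measurements cannot separate these explanations, and neither changes the design. Sample the neighbours and report both ε values.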